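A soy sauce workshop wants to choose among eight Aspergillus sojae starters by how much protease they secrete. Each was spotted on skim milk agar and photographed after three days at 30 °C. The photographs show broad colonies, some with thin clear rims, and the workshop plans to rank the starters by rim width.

Consider how a rim arises. Enzyme clears milk out to a diameter H, while mycelium covers it out to a diameter C. The visible width is (H − C)/2, or zero if the colony has overtaken the clearing. A fast spreader can therefore secrete plenty and show nothing. An earlier photograph may not help, because little enzyme has accumulated by then.

To widen the rim, C must stop while H increases. Refrigeration does this, since growth essentially ceases while secreted protease goes on slowly diffusing and digesting.

So spot about 1,000 conidia per starter on replicate plates of equal depth and composition. Grow for 3 days at 30 °C, mark the colony edges, and **hold for 7 days at 4 °C**, protected from drying. Then report C, H and (H − C)/2.

These timings rest on limited experience with A. oryzae. Check on pilot plates that your colonies stay at their marks, a known producer clears beyond its edge, and blank agar remains opaque. Confirm the leading starters by supernatant assay under process conditions, since plate rankings may not carry over to koji.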